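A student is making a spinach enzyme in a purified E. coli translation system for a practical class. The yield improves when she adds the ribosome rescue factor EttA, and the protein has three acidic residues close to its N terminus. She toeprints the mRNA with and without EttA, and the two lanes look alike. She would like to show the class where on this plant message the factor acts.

**1. Which added reaction matters most?**
Translate with ATPase-deficient EttA-EQ2, beside buffer and active EttA. Repeat all three with the acidic residues changed to asparagine or glutamine.

**2. Why were her two lanes insufficient?**
Toeprints require ribosomes that remain on the message, and acidic peptides probably make them fall off. EQ2 binds but cannot leave, so it can hold them there. It also traps some at initiation, but others get through.

**3. What would suggest a site of action?**
An internal EQ2 band would, provided it vanishes from the neutralised template's EQ2 lane.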